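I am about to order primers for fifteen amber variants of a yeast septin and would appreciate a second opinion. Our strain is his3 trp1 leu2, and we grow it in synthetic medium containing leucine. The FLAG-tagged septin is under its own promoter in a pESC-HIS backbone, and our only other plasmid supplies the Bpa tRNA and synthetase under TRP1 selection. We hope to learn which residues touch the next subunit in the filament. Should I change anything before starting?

You can keep your plasmids and order the primers. The backbone I would have stopped you over is the sister vector, pESC-LEU. Its marker region contains a leucine tRNA gene, 463 nucleotides upstream of LEU2, that is reported to suppress much of the Bpa incorporation. That vector needs its HpaI–SfoI segment deleted, and other LEU2 vectors deserve inspection. Yours are marked with HIS3 and TRP1, and neither the strain's leu2 allele nor leucine in the medium adds copies of the tRNA gene.

Proceed in the normal way.

1. Make sure the tagged septin ends in a stop codon other than amber.
2. Build two or three single-site variants first, including an established interface position, and carry the parent alongside them.
3. Blot cultures grown with and without 0.5 mM Bpa to check that full-length protein depends on it.
4. Expose cells on ice to 365 nm light, giving about 54 kJ per square meter over 15 minutes.
5. Finish the set once the interface control shows a shift requiring both Bpa and irradiation.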